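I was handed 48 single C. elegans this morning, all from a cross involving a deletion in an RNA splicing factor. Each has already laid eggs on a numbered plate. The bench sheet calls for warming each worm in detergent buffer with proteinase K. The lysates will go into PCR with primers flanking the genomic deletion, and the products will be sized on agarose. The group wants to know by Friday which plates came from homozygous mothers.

Is there any reason to change the lysis? There would be if I were purifying intact RNA. A warm detergent and proteinase K incubation can degrade RNA while leaving its yield unchanged, and neither shearing nor a column afterward rescues it. For that job I would bead-mill undigested worms directly in guanidine buffer.

These primers amplify genomic DNA, though. The gene happens to encode a splicing factor, but nothing I am measuring depends on its transcript or any other. Digestion releases perfectly good PCR template, so I will follow the sheet.

I will put one worm in each tube of lysis buffer, confirm that it went in, and incubate at 60°C for an hour. Then I will heat to 95°C for 15 minutes so that the proteinase cannot attack the polymerase. The PCR will include wild-type, heterozygous, homozygous mutant and no-template controls. Provided those behave, mothers showing only the shorter deletion band are the homozygotes, and theirs are the plate numbers I will pass on.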